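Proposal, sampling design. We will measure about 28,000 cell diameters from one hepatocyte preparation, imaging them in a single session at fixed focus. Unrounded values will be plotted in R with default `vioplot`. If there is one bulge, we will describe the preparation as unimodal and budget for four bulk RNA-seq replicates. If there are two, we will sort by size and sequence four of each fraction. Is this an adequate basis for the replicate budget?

Review. Day-to-day calibration would be the obvious objection, but a single imaging session disposes of it. My concern is that the budget rests on a valley being absent from a curve whose smoothness the software chooses. Such curves spread each observation over its neighbourhood, and neighbouring peaks can spill into the gap between them until it disappears.

Here the peaks would be small and large cells. The error would favour the cheaper design, and all four replicates would average over the very classes you meant to separate.

Default `vioplot` can show one bulge for two equal groups about 2.5 within-group standard deviations (SD) apart, even with tens of thousands of points, when the dip test and other density plots detect both. Oversmoothing is probably responsible. That bulge alone cannot justify the word "unimodal".

Before fixing the budget, please run `diptest::dip.test(x)` and replot with `DataVisualizations::MDplot` and a finely binned histogram. A small p-value, with two peaks in those plots, should trigger the sorted design. Also simulate one group, and two groups 2 to 3 SD apart, at your sample size, testing about 100 times per setting. If the real data show nothing, justify the bulk design with "no evidence of multimodality", and state the separation you could have detected.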